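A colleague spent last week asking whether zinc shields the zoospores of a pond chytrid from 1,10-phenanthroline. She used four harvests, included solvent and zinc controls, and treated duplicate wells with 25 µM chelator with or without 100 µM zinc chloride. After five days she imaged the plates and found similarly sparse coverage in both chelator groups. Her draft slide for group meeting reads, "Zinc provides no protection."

The controls are sound, but the slide should say only that zinc did not detectably restore growth during exposure. Sparse coverage is expected whether the spores are dead or merely arrested, so survival remains untested.

She should follow the day 5 images by moving all groups into plain medium in the same way, retaining the spores, and measuring again around day 9. If the zinc-plus-chelator wells then outgrow the chelator-only wells, zinc protected their ability to recover. That outcome is not guaranteed, but stopping on day 5 gives it no chance to appear.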